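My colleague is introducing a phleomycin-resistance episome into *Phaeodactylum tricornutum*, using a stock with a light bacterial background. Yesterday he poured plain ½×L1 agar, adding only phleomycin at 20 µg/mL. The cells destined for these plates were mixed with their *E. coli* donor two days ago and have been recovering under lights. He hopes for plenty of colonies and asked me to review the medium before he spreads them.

These cells have already mated, so the new plates serve only for selection. Leaving out LB costs colonies when diatoms are being grown before conjugation. At that stage, 5% LB roughly doubles both the harvest and the exconjugants per cell, even with a few bacteria present. His cells are past that stage, and the task now is to let resistant diatoms form colonies. Plain ½×L1 with phleomycin is the right medium. He should spread the cells as planned and count colonies after 7–10 days.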